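Materials that mix poorly with water can deliver less when packed more densely. A slowly disintegrating gel film, loaded with extra nanoparticles of a poorly soluble drug, may release a smaller mass than a lightly loaded film. The drug probably precipitates inside the gel, where it is present but useless.

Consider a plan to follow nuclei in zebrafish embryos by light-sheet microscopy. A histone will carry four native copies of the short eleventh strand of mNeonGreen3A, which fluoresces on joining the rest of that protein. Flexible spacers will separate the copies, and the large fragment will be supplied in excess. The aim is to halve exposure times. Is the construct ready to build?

This design also confines a water-shunning material in a small space, inviting it to clump. The strands are the payload, and their availability for assembly is the release. The resemblance proves no common mechanism, and there is no gel to replace, but it warns that shorter exposures could leave nuclei too faint to track.

In cultured human cells, four native copies are only about 1.3 times as bright as one, probably through self-association. Suspect this in embryos too. Remove each repeat's dispensable last three residues, an aspartate and two methionines. Try one or two added terminal aspartates, with and without tyrosine at position 12. Then compare complete arrays, including the native one, in embryos against a co-expressed reference colour.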